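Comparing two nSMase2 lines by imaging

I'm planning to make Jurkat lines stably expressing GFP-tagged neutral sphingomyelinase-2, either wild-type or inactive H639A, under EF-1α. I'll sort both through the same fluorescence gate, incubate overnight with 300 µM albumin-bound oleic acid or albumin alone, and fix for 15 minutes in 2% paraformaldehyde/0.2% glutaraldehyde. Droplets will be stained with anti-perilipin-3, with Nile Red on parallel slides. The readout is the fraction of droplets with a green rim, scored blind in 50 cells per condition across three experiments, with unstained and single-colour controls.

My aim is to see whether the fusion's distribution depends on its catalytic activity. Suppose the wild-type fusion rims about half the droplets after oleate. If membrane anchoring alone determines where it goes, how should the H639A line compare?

Neutral sphingomyelinase-2 associates with membranes through hydrophobic segments near its N-terminus and through palmitoylation. H639A disables a catalytic histidine in the C-terminal domain, preventing ceramide production while leaving those anchors in place.

Overexpressing a tagged membrane protein could add some signal around droplets, but both lines share the tag, promoter and sorting gate, so that contribution should be similar and would not create a difference between them. To conceal one, it would have to overwhelm activity-dependent targeting, and rims on only half the droplets leave room to see a shift either way. Your question also concerns the fusion itself, so it does not depend on the endogenous enzyme behaving identically.

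If anchoring alone determines location, H639A should therefore also rim about half the droplets after oleate, and resemble wild-type in albumin alone, where droplets will be sparse. Compare the fractions using the three experiments as your replicates. A close match would support activity-independent targeting, whereas a reproducible difference would suggest that catalysis contributes to the fusion's distribution.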